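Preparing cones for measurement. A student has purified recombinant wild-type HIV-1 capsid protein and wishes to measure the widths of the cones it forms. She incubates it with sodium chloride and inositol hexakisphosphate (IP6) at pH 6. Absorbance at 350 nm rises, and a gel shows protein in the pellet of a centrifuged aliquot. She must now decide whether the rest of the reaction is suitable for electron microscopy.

The suitability of an assembly buffer depends on the protein. With HIV-2 capsid protein, these conditions would need changing, because sodium chloride fails even at 3 M with IP6. That protein assembles within minutes in 1 M glutamate, and is held at pH 7.0 for cones and tubes because acidity yields mainly spheres. Findings on this vary among laboratories and should be checked by trying both salts.

The student's protein, however, comes from HIV-1. It needs no glutamate, and sodium chloride with IP6 at pH 6 is an ordinary way to obtain its cones. Switching to glutamate could alter the very shapes she intends to measure.

She should therefore proceed. She applies 3.5 µL of unpelleted reaction to a grid for 90 seconds, then washes and stains with 2% uranyl acetate. Since aggregates also scatter light and sediment, she first confirms that the particles are ordered. She then classifies at least 50 from several grid positions and measures the cones, treating small differences cautiously because deposition is uneven.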